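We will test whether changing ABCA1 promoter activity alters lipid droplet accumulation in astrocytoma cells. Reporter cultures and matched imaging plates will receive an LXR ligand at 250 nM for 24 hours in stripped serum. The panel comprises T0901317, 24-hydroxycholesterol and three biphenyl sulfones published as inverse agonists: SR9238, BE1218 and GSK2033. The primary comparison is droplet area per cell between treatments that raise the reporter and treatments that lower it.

Treatment groups will be set from reporter measurements before any images are analysed. Grouping by literature label or family could blur the comparison, because BE1218 can be a partial ABCA1 activator in these cells while its two relatives are suppressors. That assignment rests on limited, conflicting evidence, so it is only our starting expectation.

Each ligand will be titrated under the study conditions, initially up to 1 µM, with vehicle and T0901317 alongside. Its score will be 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Ligands scoring clearly above zero at 250 nM will enter the raised group, with partial responses identified as such. Those clearly below zero will enter the lowered group. Any within replicate error of vehicle will enter neither.

SRC1 recruitment by TR-FRET, particularly to LXRβ, will provide supporting evidence, and non-recruiters will be tested for antagonism of 3 µM 24-hydroxycholesterol. Cellular responses will determine efficacy, since full recruitment need not produce full induction. We will verify the groups against endogenous ABCA1 mRNA and viability.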